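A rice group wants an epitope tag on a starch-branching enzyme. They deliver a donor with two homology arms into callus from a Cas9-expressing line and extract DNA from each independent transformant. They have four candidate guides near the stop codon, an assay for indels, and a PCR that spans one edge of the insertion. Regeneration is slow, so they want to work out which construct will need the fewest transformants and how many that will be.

Start with how a usable allele arises. Let c be the probability that the target is cut, r the probability that a cut target acquires a donor junction, and f the fraction of those events that are correct throughout. The junction-positive rate is J = cr, while the precise rate is p = crf.

Extra cassettes are meant to raise c. If one guide already saturates useful cutting, or Cas9 is limiting, there is little to gain. Meanwhile, anything that disturbs repair can lower f. Interference between overlapping complexes is one unproven possibility. Since J does not contain f, precise yield can fall severalfold while junction PCR looks as good as ever. Where single guides target poorly, extras have more room to help. The procedure follows from this.

First, rank guides singly by indels in about twenty transformants each, using the intended Cas9 line, because c depends on that background.

Second, build one cassette of the winner, adding neither copies nor different guides as insurance.

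Third, measure J and p separately. Only a correct full-length allele amplified from outside both arms counts towards p.

Fourth, keep that construct if p is a few percent. If it is poor, try the runner-up alone or three or four cassettes, alongside the original. Multiple cassettes are also reasonable when guides cannot be tested, and sharing a U6 promoter appears acceptable.

Fifth, size the screen. The chance of no precise event among n transformants is (1 − p)^n, approximately exp(−np). Setting this to 0.05 gives n ≈ 3/p, or 300 at 1%.

Finally, check whether any added cassettes raised indels and p, comparing precise counts with Fisher's exact test or a trend test across cassette numbers. Do make this check, because the rule rests on limited Arabidopsis evidence, findings elsewhere are mixed, and rice or stronger Cas9 expression may behave differently.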